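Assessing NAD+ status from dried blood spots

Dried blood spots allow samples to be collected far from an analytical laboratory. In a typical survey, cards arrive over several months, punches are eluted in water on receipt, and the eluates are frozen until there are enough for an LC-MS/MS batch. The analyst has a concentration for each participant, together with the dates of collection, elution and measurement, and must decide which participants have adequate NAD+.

The most important precaution is to inactivate blood enzymes before an eluate is stored. Analysts often regard a stored result as a minimum, since untreated cards can lose over a third of their NAD+ in two days at room temperature. After elution, however, the bias can reverse. A few months or less in water at −20 °C can multiply NAD+ by about one and a half to nearly three, probably through enzymatic conversion of related metabolites.

The result approximates the true level multiplied by card retention, uncorrected recovery and the fold change in the eluate. If 60% reaches the extract and then rises 2.5-fold, blood containing 16 µM reads as 24 µM. A high value therefore does not exclude deficiency.

A sound workflow has five steps.

1. Collect on guanidinium-coated cards where possible, as their eluates do not show the increase. A detergent coating is insufficient.
2. Keep the cards refrigerated and process them soon. Expect a loss of around 20% over a month even on guanidinium.
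3. Elute with water containing labelled internal standard. Measure without delay, or bring the eluate to 67% acetonitrile by adding two volumes before it is frozen.
4. Validate the card stage and the extract stage independently, at the durations actually used, with several donors, some of them low in NAD+. Express stability as 100 × stored/initial concentration, with both lower and upper limits, such as 85% and 115%.
5. Verify the entire workflow against immediately extracted blood from the same draws, concentrating on the decision threshold.

Existing water eluates cannot be rescued by later solvent, standard or recalibration, and they vary too widely for a common correction. Without matching validation, take new samples or return to spare spots held under validated conditions.

Knowledge of this effect comes from little data. Its mechanism, rate, and size in deficient patients or at −80 °C remain unsettled, which makes local validation necessary.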